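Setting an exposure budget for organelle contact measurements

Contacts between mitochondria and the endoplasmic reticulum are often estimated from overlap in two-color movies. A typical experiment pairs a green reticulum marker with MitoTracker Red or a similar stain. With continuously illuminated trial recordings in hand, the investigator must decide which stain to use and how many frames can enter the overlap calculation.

Light can drive the stain into the reticulum, where it still fluoresces and mimics contact. Total cellular brightness conceals this transfer, sometimes rises, and can make the worst stain look best.

Redraw the mitochondrial mask for every image and plot (mask mean − background), relative to its starting value, beside the whole-cell trace. Prefer the stain slowest to lose 20%. Assess extramitochondrial fluorescence and swelling individually, and shorten the recording if either grows sooner. Automatic masks can capture reticulum, so inspect them and use an independent mitochondrial marker when they do.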